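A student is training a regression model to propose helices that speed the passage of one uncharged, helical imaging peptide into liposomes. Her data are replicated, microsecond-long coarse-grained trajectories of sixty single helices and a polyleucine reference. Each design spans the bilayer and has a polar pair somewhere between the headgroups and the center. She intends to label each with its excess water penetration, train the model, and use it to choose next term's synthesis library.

Polar residues at a bilayer's center can ease crossing by depleting lipid tails while admitting little water.

**What would her model learn from water labels?** It would favor intermediate depths, where hydration peaks. Since barriers generally continue falling toward the midplane, her library would lack promising central designs.

**What should she measure before training?** She should average the tail beads within 2.0 nm laterally of each helix and 0.5 nm vertically of the center, then subtract that from the polyleucine average. This depletion takes priority. Excess water, counted within 2.5 nm laterally and 2.0 nm vertically, distinguishes similar designs. Where replica noise swamps the differences, deeper placement is the better guess.

**Can she then trust the labels?** They remain provisional, since findings from different labs disagree and neither count reflects attraction between helix and peptide. She should calculate barriers for a subset that includes central designs and the wettest one, and calibrate any weighting against those before selecting the library.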